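Can a drug change a measurement by acting on the measuring tool? Destroying the gene-activating cofactors CBP and p300 can make cells produce more of an introduced protein. If that protein's binding to chromosomes is being measured, the surplus may conceal weaker binding, so experimenters adjust its production until levels match.

In general, whatever cells contribute to a signal is open to the treatment too.

**Exercise**

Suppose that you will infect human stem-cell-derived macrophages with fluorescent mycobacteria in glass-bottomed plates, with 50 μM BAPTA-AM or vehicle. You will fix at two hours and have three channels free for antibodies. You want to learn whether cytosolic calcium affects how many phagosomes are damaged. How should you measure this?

**Match the parts**

| Part | Chromosomes | Phagosomes |
|---|---|---|
| Treatment | Cofactor removal | Calcium chelation |
| Quantity sought | Binding strength | Membrane damage |
| Cell's contribution | Making the protein | Recruiting a marker |
| False conclusion | Cofactors are dispensable | Chelation protects |

Extra production inflates a signal, whereas failed recruitment shrinks it. Matching protein levels would not help here, since the trouble is getting the marker to the lesion.

**What to know and do**

The analogy cannot tell you which marker fails. In these cells it is galectin-8, whose recruitment appears to need fast, local calcium leakage. BAPTA-AM erases its signal even when damage persists or worsens. Galectin-3 recruitment survives, although it favours extensive damage.

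Run vehicle, BAPTA-AM and 50 μM of the slower chelator EGTA-AM, each with and without bacteria. Stain both galectins and a phagosome marker, and segment each channel independently. Compare galectin-3-positive compartments per cell after subtracting uninfected values, and report galectin-8 separately as a response to injury.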